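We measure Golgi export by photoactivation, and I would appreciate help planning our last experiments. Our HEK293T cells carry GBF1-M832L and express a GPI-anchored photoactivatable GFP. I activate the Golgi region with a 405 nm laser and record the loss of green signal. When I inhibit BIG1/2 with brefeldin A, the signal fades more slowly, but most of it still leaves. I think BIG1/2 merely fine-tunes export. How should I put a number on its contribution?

Golgi fluorescence falls whenever labeled cargo leaves, whichever carrier takes it. Without BIG1/2 activity, microtubule-dependent tubules can still remove cargo, apparently unsorted. A modest slowdown can therefore conceal a nearly complete block of the other route, however you label the cargo.

1. Run vehicle and brefeldin A, each with and without 10 µM nocodazole. This comparison matters most. Apply nocodazole four hours beforehand and maintain it, confirming that stacks scatter and vehicle-treated cells still export.
2. Add 10 µM brefeldin A at activation, with cycloheximide present in every arm. Your GBF1 mutation prevents Golgi collapse.
3. Use a Golgi marker to activate and mask all stacks. Image for two hours, correct for bleaching, and check separately for labeled cargo arriving from elsewhere, which can mimic slow exit.
4. Fit from the peak with F(t) = A·exp(−t/τ) + C. If there is no decline, report the fraction retained.
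5. Compare τ(inhibited)/τ(vehicle) between microtubule conditions across independent experiments. A larger ratio, or a block, in nocodazole suggests a bypass.
6. Wash out brefeldin A after 60 minutes in an additional arm, keeping nocodazole present. Export should resume, and you should fit from the post-washout peak.
7. With microtubules intact, look for excess tubules and image a normally separate cargo, such as VSVG. Shared tubules suggest failed sorting. Evidence for mixing rests on few cells, so examine plenty of your own.
8. Locate retained cargo using Rab11 and high-resolution imaging, because attached recycling endosomes can lie inside your mask. Expect retention in the trans-Golgi network.
9. Corroborate with BIG1/2 knockdown, expecting a delay, possibly because some protein remains.

Report both microtubule conditions. Nocodazole is nonphysiological, so a block would establish a role in microtubule-independent export, but it would not tell you what percentage of normal traffic uses BIG1/2.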